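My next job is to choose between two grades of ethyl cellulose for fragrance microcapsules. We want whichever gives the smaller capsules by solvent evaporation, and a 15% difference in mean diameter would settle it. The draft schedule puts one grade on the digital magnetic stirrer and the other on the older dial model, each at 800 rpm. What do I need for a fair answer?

First I need to stop assuming that 800 means the same thing on both machines. PEG-PLGA particles can change in mean diameter by around a third from a stirrer swap alone, while looking much the same in shape. I can't say ethyl cellulose will follow, because that knowledge stops at one pairing of models and one recipe. Still, even half that shift would choose our grade for us.

To keep the schedule, I'd have to make one grade three times on each stirrer with the same setting, bar, beaker and needle, recording real bar speed and bath temperature. Both the gap between machines and the spread of batch means would have to be comfortably below 15%. Good repeatability on each machine separately wouldn't be enough.

For two grades, that is hardly worth it. I'll use the digital unit with one set of accessories, make three independent batches of the first grade and measure at least 200 capsules. Once those means agree well within 15%, the second grade goes on that same unit.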